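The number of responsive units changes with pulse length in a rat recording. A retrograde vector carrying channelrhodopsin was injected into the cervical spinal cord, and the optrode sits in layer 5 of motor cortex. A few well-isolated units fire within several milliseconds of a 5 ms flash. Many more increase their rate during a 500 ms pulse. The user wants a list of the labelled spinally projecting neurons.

Counting every unit that speeds up would put synaptically driven neighbours on the list. Long-pulse responses can justify a tag in the locus coeruleus when expression is noradrenergic-selective, because those slowly charging cells appear to inhibit the cells around them. Even there, results differ among laboratories and should be checked in each preparation.

This electrode is in motor cortex, where labelled pyramidal neurons excite other cells. Extra responders during sustained light are expected, and the standard timing rules apply.

Repeat the brief flashes at well-spaced intervals, and calculate first-spike latency, jitter and response probability. Accept only units that fire reliably within a few milliseconds, with little jitter and the same waveform as their spontaneous spikes. Apply the same preset limits throughout. Exclude units that respond only to the 500 ms pulse, accepting that some weakly expressing cells will be missed.

If a particular identity is crucial, stimulate the spinal projection and test whether spontaneous spikes collide with antidromic ones. Describe the remaining units as unidentified, because the vector labels only part of the pathway.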